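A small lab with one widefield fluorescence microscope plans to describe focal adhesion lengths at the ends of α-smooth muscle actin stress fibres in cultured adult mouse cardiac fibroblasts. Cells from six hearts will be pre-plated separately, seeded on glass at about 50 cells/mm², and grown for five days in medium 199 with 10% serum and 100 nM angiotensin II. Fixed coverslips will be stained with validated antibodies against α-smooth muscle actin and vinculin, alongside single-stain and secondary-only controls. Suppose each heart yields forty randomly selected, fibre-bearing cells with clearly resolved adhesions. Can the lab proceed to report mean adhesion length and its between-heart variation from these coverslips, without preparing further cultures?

We can start with the size of the object against the resolution of the microscope. Adhesions in myofibroblasts on glass are typically a few micrometres long, and the largest exceed ten. A good widefield objective resolves about 0.3 µm, so blur adds a small and largely common offset. Spread cells are thin at their edges, and the adhesions are stated to be clearly resolved, so we gain little from optical sectioning.

Next we consider crowding. At 50 cells/mm², each cell starts with 20,000 µm², a square about 140 µm across. Five days in serum could bring neighbours into contact, but any overlap has evidently left forty measurable cells per heart. Validated antibodies, single stains and secondary-only controls cover the risk of mistaking fibre bleed-through or background for vinculin.

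Glass, serum and angiotensin II all encourage myofibroblast differentiation over this period. That would matter if we were describing resting fibroblasts in the heart, but our subject is cultured cells bearing α-smooth muscle actin fibres. Selecting randomly among those cells samples the intended population.

Now we ask whether sampling noise swamps the differences between hearts. If, for illustration, cell means vary by 30%, forty cells fix each heart's mean to about 5%. That contribution can be estimated from the measurements already planned. Six separately plated hearts give us six independent values, enough for a useful mean, although their standard deviation will itself be uncertain by roughly a third. Their spread also includes variation from isolation and culture, as it ordinarily does with primary cells.

None of these poses a material risk to a descriptive result, so the lab can proceed without further cultures. We would average within cells and then within hearts, and report the six values with their mean and standard deviation.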